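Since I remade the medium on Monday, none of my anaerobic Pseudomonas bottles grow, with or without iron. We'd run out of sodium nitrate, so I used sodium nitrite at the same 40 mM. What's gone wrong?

The nitrite is almost certainly poisoning them. Denitrifiers can respire it, but 40 mM is far more than most Pseudomonas tolerate anaerobically, especially below pH 7, where more becomes nitrous acid.

Remake the medium with 40 mM potassium nitrate (4.04 g/L), or sodium nitrate (3.40 g/L) when it arrives. If nitrite is all you have, start at 2 to 5 mM at pH 7.2 to 7.5 and top up only once it has been consumed. Expect lower yields, and avoid it for iron comparisons because it oxidises ferrous iron.

Inoculate from a fresh plate or freezer stock, since the stalled cells may be dead. Include a bottle of the old medium if any remains. If only that grows, look for a second error in the new batch, starting with pH.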